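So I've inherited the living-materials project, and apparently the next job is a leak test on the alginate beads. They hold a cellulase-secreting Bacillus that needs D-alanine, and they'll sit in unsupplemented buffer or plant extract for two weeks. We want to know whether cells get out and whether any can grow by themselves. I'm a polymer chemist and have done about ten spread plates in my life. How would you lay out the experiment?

I'd sample the liquid over time and plate it on two agars. LB with D-alanine (typically 100 micrograms per mL) counts live cells that got out, while plain LB tests for those that can grow unaided.

1. Prepare three independent bead batches and rinse well, plating the last rinse to check for surface carryover.
2. Put about 20 beads in 10 mL of buffer or filter-sterilised extract at the working temperature. Avoid phosphate and citrate, which weaken calcium alginate.
3. Include cell-free beads to reveal contamination, and free cells in each liquid, since extract might feed or kill them.
4. Sample on days 0, 1, 3, 7 and 14. Spread 100 microlitres of neat liquid on both agars, plus tenfold dilutions to 1 in 10,000 on supplemented agar.
5. Incubate at 30 to 37 °C, counting after one day and rechecking through day five. Aim for 30 to 300 colonies.
6. On day 14, pass the remaining liquid through 0.2 micron membranes and lay those on both agars. Dissolve the beads in 50 mM sodium citrate and plate that too.
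7. Also plate the day 14 samples on osmoprotective agar (brain-heart infusion agar with 10% sucrose and 5 mM magnesium sulfate), with and without D-alanine. Mutants that grow unaided may have weak walls and burst on LB. How much this matters in Bacillus is uncertain, so compare the media and use the higher escape frequency.
8. Restreak colonies from unsupplemented plates on the agar that yielded them and have their identity checked by PCR.

Report empty spread plates as below 10 colony-forming units per mL. Practise once with a microbiologist, and ask whether your strain forms spores, which survive without D-alanine.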